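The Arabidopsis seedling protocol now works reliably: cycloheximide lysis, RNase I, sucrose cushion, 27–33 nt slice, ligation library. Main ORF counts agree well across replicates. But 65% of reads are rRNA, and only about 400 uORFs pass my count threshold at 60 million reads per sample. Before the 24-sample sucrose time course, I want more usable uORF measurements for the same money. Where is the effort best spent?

I'd spend it on rRNA depletion with biotinylated oligos designed from your own reads. A few fragments usually account for most of the contamination, and they recur under fixed digestion conditions. Dropping from 65% to 30% rRNA would double your usable reads, although the number of passing uORFs won't necessarily double.

Map your existing libraries to nuclear, plastid and mitochondrial rRNA, and order antisense oligos against the top 15 to 30 fragments, weighting the pool by abundance. After linker ligation, denature, anneal in 2× SSC while cooling slowly to 37°C, and remove the hybrids with streptavidin beads. A plant ribo-seq riboPOOL is a reasonable alternative if you'd rather not design one. Avoid RNase H depletion, which can damage footprints and blur periodicity.

Before ordering, subsample your reads and plot passing uORFs against depth. If the curve is still climbing and the reads are mostly distinct molecules, depletion will pay off. If PCR duplicates dominate, more input and fewer cycles come first. You need UMIs to judge this properly, because genuine footprints often share ends, so add them if you haven't.

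Next, check rRNA content and periodicity by read length, and try one library cut at about 20 to 38 nt. Ribosomes with a vacant A-site leave 21 to 25 nt footprints, even with cycloheximide. These can be enriched near start and possibly stop codons, so your slice may undercount short uORFs. Their share varies between labs and is usually minor, so widen only if the short reads are periodic and more uORFs pass at equal depth. Do this before finalizing the oligos, as a wider slice admits new rRNA fragments. I'd leave the digestion alone, since changing it also changes the contaminants.

Pilot on one split sample, with and without depletion, at 5 to 10 million reads each, confirming that main ORF counts and periodicity hold. Include a sucrose-treated sample too, in case its contaminants differ, then fix the protocol for all 24.

For the analysis, call uORFs on all libraries pooled, and model counts across the time course instead of requiring every sample to pass. If coverage still falls short, sequence fewer time points more deeply and keep three replicates.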